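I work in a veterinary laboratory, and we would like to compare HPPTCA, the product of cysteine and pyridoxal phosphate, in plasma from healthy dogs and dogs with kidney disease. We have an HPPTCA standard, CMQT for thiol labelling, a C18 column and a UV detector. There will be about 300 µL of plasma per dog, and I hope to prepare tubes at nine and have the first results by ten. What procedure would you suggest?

Book the instrument for the afternoon. With human plasma, the HPPTCA signal takes about five hours after acid precipitation to develop, then holds for 48 hours or more. A ten o'clock injection would catch only part of it, even though cysteine would already look settled.

Working at room temperature, combine 50 µL plasma, 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Allow 15 minutes, then label for five minutes with 10 µL of 0.1 M CMQT. Add 10 µL of 3 M perchloric acid and leave the mixture for five hours before centrifuging. Read the separated peaks at 355 nm. Give your calibrators the same wait, or they will make the dogs' values too high.

I am borrowing that interval from human samples, so verify it in yours. Divide some HPPTCA-spiked dog plasma between a five-hour hold and a longer one. If the peaks agree within your usual assay variation, adopt five hours for both groups of dogs.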